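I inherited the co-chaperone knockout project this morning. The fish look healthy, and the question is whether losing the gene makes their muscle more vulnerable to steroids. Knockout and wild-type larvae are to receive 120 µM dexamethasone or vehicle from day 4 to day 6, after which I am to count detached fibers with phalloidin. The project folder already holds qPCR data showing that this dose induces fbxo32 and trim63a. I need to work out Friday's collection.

If I fix straight from the drug, both genotypes may score zero despite that qPCR. Larvae mostly sit still, so weakened fibers probably never get pulled hard enough to detach. I need them swimming first.

On Friday I will end treatment with one hour at 39 °C, measured in the medium, with the larvae awake. Only afterward will I record deaths, add 0.2 mg/mL tricaine, and fix in 4% paraformaldehyde at 4 °C for at least 18 hours. There must be no warming before dosing, as that can be protective.

Each genotype needs drug and vehicle groups, both heated and left at 28.5 °C, with at least 20 larvae per group across three experiments. I will count blind and compare classes of 0, 1–6, and 7 or more detached fibers by chi-square or exact test.

The evidence for these settings is thin, so I should pilot them, aiming for mild damage in treated wild types and almost none with vehicle. I will also watch the swimming, because a sluggish knockout could look protected. Since heat stresses proteins too, I will report susceptibility to detachment under heat challenge.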